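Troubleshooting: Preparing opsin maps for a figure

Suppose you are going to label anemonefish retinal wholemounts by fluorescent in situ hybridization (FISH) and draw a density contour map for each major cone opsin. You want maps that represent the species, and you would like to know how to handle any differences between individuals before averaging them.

Likely problem: Some differences may come from the technique. In Amphiprion akindynos, FISH maps vary more between animals than morphological maps and generally show fewer cones, although some retinas roughly agree. Averaging will not remove that downward bias.

Possible causes: Processing might strip away photoreceptors. Alternatively, cones may stay put but be missed through uneven probe entry, degraded RNA or image processing.

Remedy: Let FISH tell you which recognizable cone type each opsin fills, then count that type by shape in additional fixed, unhybridized retinas. In A. akindynos, single cones represent SWS1, while double cones represent both RH2A and RH2B. An opsin found in only part of a type, such as SWS2B, must still be located by its label in several animals.

Is this guaranteed to give true densities? No. It gives higher, more consistent values in A. akindynos, but that advantage has not been quantified and may not carry over to other species or gentler protocols. For those, first compare a hybridized eye with its unhybridized partner. Otherwise, draw your contours from the morphological counts.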